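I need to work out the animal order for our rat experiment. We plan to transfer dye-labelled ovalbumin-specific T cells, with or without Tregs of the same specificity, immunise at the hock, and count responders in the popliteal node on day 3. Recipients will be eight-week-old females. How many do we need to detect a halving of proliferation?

Before calculating power, I notice that we would be inferring a rate from whatever occupies one place at one moment. Things also accumulate when they leave slowly. In fly cells, the histone H3.3, usually a sign of rapid replacement, peaks at certain chromatin boundaries where replacement is actually slower, possibly because it lingers there.

Our node gains responders by division and loses them by emigration. In a mouse infection model, antigen-specific Tregs appear to detain divided cells, so a suppressed group can show more responders and greater dye dilution on day 3. In rats that's only a suspicion, but extra replicates wouldn't correct a reversed answer.

I'll therefore budget for a responder-only pilot, then consecutive harvests, provisionally on days 3, 4 and 5. Five rats per group per day makes thirty, subject to the pilot's variance. Each will supply absolute counts and dye profiles from draining node, spleen and injection site. I'll read a fuller node with fewer cells elsewhere as probable retention, and less dilution with lower counts throughout, given unchanged apoptosis, as suppression.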